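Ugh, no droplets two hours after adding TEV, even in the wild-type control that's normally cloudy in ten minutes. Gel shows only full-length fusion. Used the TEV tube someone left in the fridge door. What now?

That TEV is almost certainly dead. Your gel shows that nothing was cut, so the tag is still keeping your protein soluble, and the intact band suggests that the fusion itself is fine.

Get a fresh aliquot from the freezer, or borrow one that worked recently, and add your usual amount to the failed wild-type reaction along with 1 mM fresh DTT. If it clouds in the usual ten minutes or so, you have your answer and can dose the other samples too. Keep the addition small, ideally under 5% of the volume, because salt and glycerol from the stock can suppress droplets. The rescued samples are fine for a look today, but repeat anything quantitative.

At the same time, set up wild type with the new TEV in fresh buffer, and take gel samples from both after 30 minutes. If the rescue fails, that pair tells you what to do next:

- If only the fresh reaction cuts, today's buffer is the problem, so remake it. TEV is a cysteine protease and is inhibited by oxidation and by metals such as zinc. Adding 0.5 mM EDTA helps if your protein tolerates it.
- If neither cuts, check the TEV dilution and test it on another fusion with a TEV site. If that one cuts, go back to a wild-type prep that has worked before.
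- If they cut but stay clear, check final salt, protein concentration and temperature, and look under the microscope for sparse droplets.

If the fridge tube is all you have, try five to ten times more with fresh DTT on a little wild type, and check it on a gel after a few hours. Any cleavage will probably be too slow for your normal assay, so save the variants until you have new enzyme.

Once you have a good batch, freeze single-use aliquots at −80 °C in your own box, and bin the fridge tube.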